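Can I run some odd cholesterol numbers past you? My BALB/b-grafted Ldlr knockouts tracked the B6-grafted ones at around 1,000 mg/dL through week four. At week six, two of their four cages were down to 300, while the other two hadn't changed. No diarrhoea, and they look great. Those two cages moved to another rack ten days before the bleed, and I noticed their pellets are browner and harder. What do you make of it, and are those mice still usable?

Those two cages have almost certainly been fed ordinary chow since the move. Western diet is soft, greasy and usually pale or dyed, whereas chow is hard and brown. Around 300 mg/dL is typical for a chow-fed Ldlr knockout, and ten days is enough to get close to it. Gut GVHD is a poor fit for healthy mice whose cholesterol splits neatly by rack.

Here is what I'd do today:

- Compare the hopper contents with both diets, save a few pellets, and ask the staff when the food was changed. Check every other cage that moved.
- Replace all the food with western diet, including any on the cage floor.
- Rebleed in two weeks, alongside unaffected cages and with the same fasting conditions. A rebound towards 1,000 settles it.
- If they stay low on verified diet, rerun old and new plasma together at the same dilution, then check weights and liver enzymes for unsuspected GVHD.

The mice are still usable, particularly for engraftment and GVHD readouts, though diet also shifts monocyte counts. Plaque is the concern, because they have missed ten days or more of high cholesterol, all in the BALB/b arm. That could hide an increase in lesions or look like protection. The gap matters considerably in an eight-week study and much less in a sixteen-week one.

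I'd keep them and harvest on schedule, since extending only their diet would also change time since transplant. Decide now, before seeing lesions, that the main plaque analysis uses the uninterrupted cages, with a second analysis including everyone. Plotting lesions against each mouse's area under the cholesterol curve will help, although it won't fully correct for the gap. If two cages leave you short, start a top-up cohort with its own concurrent controls.

Even on the right diet, BALB/b grafts can give smaller plaques than B6 while their T cells worsen disease, probably because the BALB background resists atherosclerosis. If alloreactivity is your question, compare BALB/b marrow with and without T cells, using a B6 pair to confirm that the effect needs a mismatch. The donor effect varies between labs, so check yours by comparing the marrow-only groups.

To prevent a repeat of the mix-up, put special diet cards on the cages themselves and get the instruction onto the new rack's feeding list.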